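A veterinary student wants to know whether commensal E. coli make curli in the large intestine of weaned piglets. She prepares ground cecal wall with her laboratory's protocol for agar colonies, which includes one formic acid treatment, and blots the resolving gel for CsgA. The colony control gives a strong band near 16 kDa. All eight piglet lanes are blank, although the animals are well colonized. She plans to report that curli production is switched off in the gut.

**1. Do the blank lanes justify her report?**

No. A treatment that dissociates colony curli can leave tissue curli polymerized and stuck in the well. She discarded the wells with the stacking gel, and her control shows only that cultured fibers came apart.

**2. How should she prepare the repeat?**

She should boil 50 mg of frozen tissue powder in SDS sample buffer, pellet it and wash twice with water. The essential step is three successive rounds of 500 µL fresh 90% formic acid (in a hood), 1 hour at −80°C and 24 hours in an acid-compatible lyophilizer. She then adds 50 µL of sample buffer, spins, loads 20 µL unboiled and transfers the entire gel.

**3. How should she read it?**

Bands at 15–17 kDa and twice that indicate CsgA monomer and dimer, provided uncolonized tissue lacks them. Signal only in the well calls for more rounds. Because the evidence comes from Salmonella in mice, she should compare zero, one and three rounds and look for signal moving into the bands.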